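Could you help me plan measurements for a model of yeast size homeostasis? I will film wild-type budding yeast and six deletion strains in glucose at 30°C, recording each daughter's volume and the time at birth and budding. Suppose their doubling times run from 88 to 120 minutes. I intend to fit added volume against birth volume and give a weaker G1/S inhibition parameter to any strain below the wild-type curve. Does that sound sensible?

That fit would turn slow growth into weak inhibition. In media giving doubling times of 86–124 minutes, wild-type daughters of a given birth size take almost equal average times to bud, so the slower ones add less.

Bin your daughters by birth volume, subtract wild-type median G1 minutes from each mutant's within bins, and average the differences. Duration is an incomplete remedy, so inspect added volume in those bins too. A low curve by itself is what slower growth predicts. Reserve the weaker inhibition parameter for strains in which both duration and gain fall.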